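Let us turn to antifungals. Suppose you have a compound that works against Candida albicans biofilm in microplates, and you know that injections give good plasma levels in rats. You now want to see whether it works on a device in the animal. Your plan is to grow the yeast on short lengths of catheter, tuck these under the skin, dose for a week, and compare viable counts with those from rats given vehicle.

Think about the journey that compound must make. It leaves the capillaries, crosses the tissue, and arrives at a tube through which nothing flows. The ends are filling with host tissue and immune cells, and much of your yeast lives behind those plugs. When you later sonicate the tube, you count cells that the compound may barely have touched. You could abandon a good drug that way.

So take a blade to the tubing before it ever meets the yeast. Slice each length along its axis, then coat it in serum and inoculate it. At surgery, lay it hollow side down on the underlying tissue, like an overturned canoe. Vehicle animals get exactly the same placement, and no piece should sit on another.

How much will you gain? The evidence is limited, and some drugs may get into whole tubes well enough. You can find out for yours by piloting whole and sliced pieces. And remember that success here shows activity on biofilm touching tissue. Clearing a closed device remains a separate question.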